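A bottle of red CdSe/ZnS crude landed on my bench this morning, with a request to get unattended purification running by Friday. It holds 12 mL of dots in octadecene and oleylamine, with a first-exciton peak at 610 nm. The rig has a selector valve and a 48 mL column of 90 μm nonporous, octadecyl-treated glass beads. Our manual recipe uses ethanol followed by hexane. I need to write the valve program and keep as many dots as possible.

I should load in methanol, wash in methanol, and bring in ethanol only briefly at the end. The beads retain dots by becoming coated with the oil that contains them, so the carrier must leave that oil as a separate phase. Copying our manual recipe would thin the coating and create flocs with no grip of their own.

Before programming, I will check that beads shaken with crude and methanol light up under ultraviolet light. I also need VE, the volume that carries out 99.5% of an injected dye signal.

The program will prime with methanol and deliver crude alongside it at no more than 10 mL/min. Scaling to this bed suggests 4 mL per run, provided the red band leaves the last quarter clear. Next come 2 VE of methanol, 0.5 VE of ethanol to pull out more oil and ligand, and hexane for collection.

Red effluent during loading means checking wetting and reducing the dose, while red effluent in ethanol means shortening that step. These settings have limited testing, so I will watch the first cycle myself.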